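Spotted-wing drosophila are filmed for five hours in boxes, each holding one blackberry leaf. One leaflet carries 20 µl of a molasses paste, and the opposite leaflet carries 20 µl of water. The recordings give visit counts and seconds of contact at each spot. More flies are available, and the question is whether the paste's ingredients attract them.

The usual paste-to-water ratio credits ingredients with visits that any lasting droplet might receive. Write, schematically, paste visits = background + droplet response + ingredient response. Water captures little of the middle term, whereas plain agar can draw several times as many visits, sometimes rivalling bait.

Therefore, pair the paste directly with an equal volume of plain agar that stays raised throughout. Estimate R = paste visits / agar visits, with arenas as replicates. A confidence interval above one supports attraction beyond a non-nutritive droplet. Run agar against water in separate boxes to measure the response to the blank itself.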